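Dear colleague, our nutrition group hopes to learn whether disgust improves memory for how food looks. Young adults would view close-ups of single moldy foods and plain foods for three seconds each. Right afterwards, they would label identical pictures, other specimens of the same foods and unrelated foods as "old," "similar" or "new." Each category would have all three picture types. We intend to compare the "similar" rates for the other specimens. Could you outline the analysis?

Plan on two scores. With scenes, young adults tested immediately do better on emotional pictures when "similar" is scored and better on neutral pictures when "new" is scored. Should your foods follow that pattern, an apparent benefit of disgust would reverse under the other score.

Tell everyone that "old" means identical, "similar" means resembling a studied picture and "new" means completely new. For each person and category, take the "similar" rate for other specimens and subtract the rate for unrelated foods. Then take the "new" rate for other specimens and subtract the rate for identical pictures. Publish both with all response proportions. If they agree, proceed. If they disagree, state that the answer depends on scoring, and try a forced choice between each studied food and its matching specimen.

"Is that sure to settle it for our foods?"

No. The second score exposes a disagreement without resolving it, and forced choice is a first thing to try, with no guarantee. Set aside fresh picture pairs for it now, and withhold any claim about disgust while the scores conflict.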